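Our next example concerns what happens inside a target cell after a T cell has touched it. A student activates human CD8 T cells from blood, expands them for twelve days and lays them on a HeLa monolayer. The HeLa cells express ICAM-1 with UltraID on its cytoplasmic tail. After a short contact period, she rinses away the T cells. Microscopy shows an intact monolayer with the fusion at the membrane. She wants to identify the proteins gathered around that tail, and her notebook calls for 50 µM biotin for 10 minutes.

First ask which cell contains the enzyme, because that decides the labeling conditions. Here it is the HeLa cell, so she should follow her notebook.

You may have hesitated at the mention of expanded primary T cells. When UltraID is expressed in those cells, ten minutes can indeed yield no visible product, and we turn to ten times the biotin for two to sixteen hours. But her lymphocytes merely delivered the stimulus, and they have been rinsed off. A long incubation would also bury a brief response to contact under hours of later encounters.

She therefore adds 50 µM biotin in normal warm medium, waits ten minutes at 37°C, and washes repeatedly with cold buffer to remove biotin that would compete during capture. Then she lyses. In parallel, she handles monolayers that met no T cells, monolayers given no extra biotin, and monolayers expressing an inert control fusion. Once a streptavidin blot confirms a biotin-dependent pattern particular to her bait, she can collect the labeled proteins on beads and identify them.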